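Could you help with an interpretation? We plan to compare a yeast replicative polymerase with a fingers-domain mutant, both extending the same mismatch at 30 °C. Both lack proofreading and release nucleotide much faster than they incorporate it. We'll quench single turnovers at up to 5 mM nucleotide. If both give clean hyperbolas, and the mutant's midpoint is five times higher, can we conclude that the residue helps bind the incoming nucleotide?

You would be assigning both enzymes the same minimal mechanism without testing it in either. Whatever a model leaves out gets charged to the parameters it keeps. Scattering from oil-water mixtures offers an example: with sugar surfactants, a good fit can report too much interface, probably because it ignores a layer formed by the sugar groups.

In your fit, any further effect of nucleotide on chemistry would be charged to the midpoint. A mutation altering that effect could then masquerade as a lost binding contact.

I can't say that this happens in yeast. But the midpoint for one polymerase and mismatch runs about four- to thirteenfold above net Kd under equally reassuring conditions, possibly owing to a weakly bound activating nucleotide. Your fivefold difference would therefore establish only a changed Km. To claim changed affinity, titrate each enzyme using a conformational fluorophore and dideoxy primer, beginning far below its midpoint. Then check by stopped-flow with the normal primer, and require each enzyme's binding and quench data to fit one scheme.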